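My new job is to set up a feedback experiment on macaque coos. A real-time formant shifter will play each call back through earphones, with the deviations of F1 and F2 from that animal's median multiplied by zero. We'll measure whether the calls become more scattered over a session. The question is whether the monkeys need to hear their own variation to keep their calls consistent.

I can't equate zero gain with zero variation. With human vowels, a custom Audapter mode at that setting leaves about half the mid-vowel deviation. Perhaps live tracking and filtering add error, or perhaps offline measurement contributes some of it. Our rig may behave differently.

I'll record microphone and earphone signals at gains 0 and 1, track both formants over 40–60% of each coo, and compute c = 1200 × log2(F / baseline median) and D = sqrt(c1² + c2²). Each animal gets a ratio, mean heard D / mean produced D. I'll plan for partial attenuation and take its size from those ratios.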